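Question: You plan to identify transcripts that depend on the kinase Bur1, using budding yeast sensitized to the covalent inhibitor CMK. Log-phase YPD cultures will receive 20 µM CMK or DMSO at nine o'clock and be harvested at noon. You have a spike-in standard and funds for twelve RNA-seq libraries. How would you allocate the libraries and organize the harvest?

Model answer: The allocation depends on an untested assumption, that a treatment given once is still acting three hours later. Living systems clear compounds and replace proteins, so an unobserved interval can contain both a response and its disappearance. In drug-treated mice, for instance, blood markers of heart damage can normalize before illness shows, probably because leakage ends and the markers are cleared.

Here the noon harvest risks the same false reassurance. Bur1 inhibition in liquid can begin fading within about one cell cycle, probably as new kinase is made and free CMK is lost. Dependent transcripts could have rebounded and would be scored as independent.

Because laboratories disagree about this recovery, I would check it before committing libraries. I would first confirm sensitivity by spotting dilute cells on 10 µM CMK agar, where inhibition can last days. I would then blot Rpb1 linker phosphorylation in liquid at 0, 15, 30, 60 and 90 minutes. Six libraries would cover three treated and three control cultures at about 15 minutes, with dosing staggered to keep exposures equal. Since stable RNAs change slowly, the other six would cover a later harvest, with CMK or DMSO renewed every 20–30 minutes. I would sequence those only if a blot confirmed that redosing had kept phosphorylation low.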